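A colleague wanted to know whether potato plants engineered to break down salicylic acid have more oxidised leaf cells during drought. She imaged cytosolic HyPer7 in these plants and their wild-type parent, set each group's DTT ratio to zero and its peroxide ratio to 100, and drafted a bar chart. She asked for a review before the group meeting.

DTT does not always reduce HyPer7 in living leaves, and salicylic acid depletion can reverse its effect. Her engineered plants could therefore appear less oxidised merely because their zero is too high. Whether potato does this needs testing.

She should run mock infiltrations for each genotype and watering condition, discarding DTT references that fail to undercut them. Cytosol-targeted ascorbate peroxidase, without DTT and checked against enzyme-free leaves, can supply a replacement. Otherwise, if maxima are comparable, she should recalculate every bar as 100 × (R − Rmin)/(Rmax − Rmin) with wild-type endpoints, labelling the axis wild-type-referenced.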